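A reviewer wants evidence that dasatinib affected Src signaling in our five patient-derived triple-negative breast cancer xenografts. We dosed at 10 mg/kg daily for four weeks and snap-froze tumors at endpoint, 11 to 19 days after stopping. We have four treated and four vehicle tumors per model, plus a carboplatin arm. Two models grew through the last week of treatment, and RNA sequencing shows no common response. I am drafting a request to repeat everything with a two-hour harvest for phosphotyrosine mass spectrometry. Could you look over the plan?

Hold the request and analyze your endpoint tumors, because they may well answer the reviewer. A two-hour harvest makes sense after one dose, but plasma clearance does not tell you when a tumor recovers from a month of treatment. Reduced phosphorylation of dasatinib's targets can last one to three weeks. Expect a decrease, and keep all five models, since it can appear despite renewed growth and without a common RNA response.

Begin by tabulating each tumor's size, days off treatment and any freezing delay, as ischemia distorts these signals.

Digest the tissue, attach isobaric labels, and enrich first with phosphotyrosine antibodies and then by metal affinity. Save the immunoprecipitation supernatant and scale each channel by its median there. Scaling by the phosphopeptides themselves could remove the very decline you want to show.

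Because models start from very different baselines, convert every site to log2(treated intensity / mean vehicle intensity) using that model's own controls. Test across models, apply Benjamini–Hochberg correction, and inspect the sign model by model.

Next, ask whether Src family kinases are down alongside substrates including CDCP1, delta-catenin, tensin, annexin and protein kinase C delta. Submit the reduced phosphoproteins to kinase enrichment.

For specificity, DDR1 and ephrin receptor phosphorylation should also be lower, while carboplatin should produce a different profile. Make sure that tumor size, total protein levels or immune infiltration cannot account for the result.

If the pattern appears, report it as sustained suppression, without claiming that growth depends on Src or that drug remains in the tissue. Persistence has little evidence behind it and no established time course, so quote the magnitude and interval you observe. Request new animals if the result is inconclusive, or if you need timed harvests with tumor drug levels to distinguish ongoing inhibition from lasting tissue change.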